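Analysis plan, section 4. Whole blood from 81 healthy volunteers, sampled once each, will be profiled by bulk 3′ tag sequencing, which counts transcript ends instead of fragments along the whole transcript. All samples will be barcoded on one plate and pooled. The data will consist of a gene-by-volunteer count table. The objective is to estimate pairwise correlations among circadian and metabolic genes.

Global scaling can generate or obscure correlations when counts are not proportional to library size. The extent in tag libraries is uncertain, so we will measure it regardless of PCA appearance.

Following normalization, each gene will be Spearman-correlated with L, the logarithm of summed filtered raw counts. Scaled values will be retained if approximately 95% of coefficients fall within ±2/√81 (±0.22). Given a substantial excess, log expression will be regressed on L separately for every gene, and correlations estimated from residuals. Because this may discard biology confounded with L, key pairs will be confirmed by qPCR.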